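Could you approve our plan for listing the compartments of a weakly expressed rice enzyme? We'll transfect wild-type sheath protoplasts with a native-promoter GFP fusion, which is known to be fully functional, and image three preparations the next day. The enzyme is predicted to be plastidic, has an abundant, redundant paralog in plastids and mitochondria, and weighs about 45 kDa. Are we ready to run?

Tag interference is the usual worry, but your fusion is functional. I'm more concerned that you want a complete list for a scarce protein from cells that also make a plentiful relative. Such a relative, though untagged, can leave one location undetectable even with more sensitive imaging. Nobody knows why, and the evidence comes from one Arabidopsis pair, so in rice this is only a suspicion. If it applies, you would see plastids alone and wrongly cross off mitochondria.

So I'd expand the plan first, because a location can be missed while the paralog is present. Get a verified, healthy paralog knockout, and transfect it alongside wild type with the same native-promoter fusion. As a second test, give wild type a strong-promoter version. Image at about 24 hours, with matched settings and exposure set for mitochondria. Signal in both added conditions would support mitochondrial targeting, whereas signal after overexpression alone could be mistargeting.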